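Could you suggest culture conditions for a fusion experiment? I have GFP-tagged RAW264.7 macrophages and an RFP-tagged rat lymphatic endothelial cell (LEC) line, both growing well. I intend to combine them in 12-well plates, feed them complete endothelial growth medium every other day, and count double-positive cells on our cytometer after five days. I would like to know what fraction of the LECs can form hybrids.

Use serum only for overnight attachment, then run the co-culture in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no growth factors. Well-fed cells rarely fuse. Expect a couple of percent double-positive at most in 10% FBS, against roughly a third after five days without serum. Your endothelial medium is untested but would probably suppress fusion too, so limit it to a pilot well.

Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS. Next morning, wash three times with calcium- and magnesium-free DPBS and add the BSA medium. Drop the scheduled feeds. If the medium acidifies, replace part with fresh BSA medium in all starved wells.

Five days after the switch, gate on live singlets and calculate 100 × double-positive cells / all RFP-positive cells. Include a 10% FBS co-culture as your negative control, monocultures mixed at harvest for background, and starved monocultures for viability. Macrophages that eat dying LECs also carry both colors, so confirm that hybrids have both labels throughout the cytoplasm and multiple intact nuclei.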